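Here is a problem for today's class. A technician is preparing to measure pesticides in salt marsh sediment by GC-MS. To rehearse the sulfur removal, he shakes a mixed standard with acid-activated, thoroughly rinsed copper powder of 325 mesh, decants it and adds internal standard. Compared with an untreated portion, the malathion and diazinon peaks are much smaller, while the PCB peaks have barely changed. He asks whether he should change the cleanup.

A hasty report based on the PCBs would declare this cleanup sound and then understate the pesticides in every marsh sample. Stable compounds cannot vouch for reactive ones.

Might we be blaming copper unfairly? That happens when someone applies the powder warning to coarse granules of 10–40 mesh. Activated, well rinsed and used cold, those generally leave most of these pesticides intact in solvent. But look at his material. At 325 mesh, the particles are a few tens of micrometers across. This is just the sort of fine powder that EPA Method 3660B warns about, so the ordinary reading stands, and the copper is the likely culprit.

He should change the cleanup, and gel permeation is a conventional choice. Have him calibrate the collection window so that it keeps the pesticides and excludes sulfur, then run triplicate spikes and a blank. He divides each treated response by the untreated response, both normalized to internal standard added afterward, and multiplies by 100. Finally, he confirms recovery and sulfur removal in spiked marsh extract.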